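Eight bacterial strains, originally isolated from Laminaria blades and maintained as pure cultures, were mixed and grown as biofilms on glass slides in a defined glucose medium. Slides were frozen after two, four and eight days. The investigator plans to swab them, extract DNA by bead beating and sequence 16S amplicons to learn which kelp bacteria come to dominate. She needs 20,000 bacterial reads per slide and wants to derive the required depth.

These biofilms grew from pure cultures on glass, so they contain no algal cells. Reads arise roughly in proportion to amplifiable templates. With B bacterial and C chloroplast copies, the chloroplast fraction is f = C/(B + C), and the required depth is 20,000/(1 − f). On actual seaweed, swabbing tears host cells and raises C, which favors a detergent–enzyme wash, differential centrifugation and bead-free extraction. Here C is zero, so f is zero. Swab and bead-beat as planned, include blanks, and budget 20,000 reads per slide plus the normal allowance for quality filtering.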